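A deadline that suits fast samples makes slow ones look incapable. Today's reading gave me an example in blood-brain barrier models. Many grown from human stem cells form a tight layer in two days, while mouse ones need about seven, and nobody knows why. Tested on the human schedule, sound mouse cultures appear defective. What carries over is that one early measurement says little about where a curve ends.

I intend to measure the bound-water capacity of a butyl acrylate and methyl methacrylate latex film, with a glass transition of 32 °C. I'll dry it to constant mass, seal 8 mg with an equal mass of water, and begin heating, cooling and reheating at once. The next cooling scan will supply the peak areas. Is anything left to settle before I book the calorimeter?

My waiting time is set by the instrument program, with nothing to show that the sample keeps pace, so delay could read as low capacity. The film is my mouse culture, and hydration its tightening, though they share only a pattern.

For such acrylics, prompt scans give no freezing bound water peak and around 15–50% too little total bound water, probably because penetration is incomplete. Cycling doesn't rescue them. I'll therefore book for next week and put weighed pieces into excess deionized water today. I'll weigh companions daily, load the pans on day seven, and label the results as seven-day values if the mass is still rising.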